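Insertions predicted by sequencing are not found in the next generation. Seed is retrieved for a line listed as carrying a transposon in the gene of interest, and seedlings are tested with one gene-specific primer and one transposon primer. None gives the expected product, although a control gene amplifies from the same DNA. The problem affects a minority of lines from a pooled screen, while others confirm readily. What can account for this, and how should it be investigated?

The likeliest explanation is somatic insertion, particularly if the transposon was still active. An insertion in the sampled leaf can sequence convincingly without ever reaching the gametes. The control gene shows only that the DNA amplifies, so consider these causes:

1. The insertion was somatic. Check that it appeared clearly above background in both its row and column pools, and that these sampled leaves on opposite sides of the plant, which a sector rarely spans. Low counts or a missing end are poor guides, because junctions can amplify very unequally even for heritable insertions. If it was somatic, another allele is needed.
2. The wrong line was assigned or supplied. Check for ambiguous or near-background pool coordinates, then test the alternative candidates. Amplifying another insertion listed for the line helps confirm seed identity.
3. The junction assay fails. Check mapping, orientation and paralogues, test the two flanking primers together on wild type, and pair each with primers for both transposon ends, since one junction may amplify poorly.
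4. Carriers were missed. Test 15 to 20 seedlings, or more if transmission may be poor. If the insertion could be lethal, include ungerminated or defective seed.

The quickest discriminator is junction PCR on the original parental or pool DNA, alongside the progeny and a confirmed line. Sequence any product. A positive parent with negative progeny points to a somatic event, poor transmission or a seed mix-up. Negative source DNA points to the assay or the assignment.

If both ends remain negative in enough progeny, request an independent allele, favouring one found in both row and column pools from separate leaves, even if at only one junction, or edit the gene directly.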